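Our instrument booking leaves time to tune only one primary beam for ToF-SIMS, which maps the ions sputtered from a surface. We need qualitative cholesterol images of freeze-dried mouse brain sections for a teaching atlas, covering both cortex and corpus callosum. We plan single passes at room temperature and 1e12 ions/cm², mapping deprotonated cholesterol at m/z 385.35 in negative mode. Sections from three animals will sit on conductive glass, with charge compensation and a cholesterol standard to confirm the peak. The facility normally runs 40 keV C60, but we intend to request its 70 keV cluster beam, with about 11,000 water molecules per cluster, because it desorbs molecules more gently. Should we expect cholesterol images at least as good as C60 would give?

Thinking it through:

Sharing 70 keV among 11,000 water molecules gives about 6.4 eV each, compared with about 670 eV per carbon atom in 40 keV C60. Is that too gentle to lift cholesterol, or still harsh enough to break it? Cholesterol is held by weak intermolecular forces, and the total impact energy is ample to eject many molecules. Some will fragment, but the intact share should be higher than with C60. Water's tendency to promote protonation does not preclude negative ions either, since it can also accept protons, and the standard will confirm the peak.

Could the delivered water alter the surface? The dose brings about 1e16 molecules per square centimetre, roughly ten monolayers if everything stuck. At room temperature in vacuum, however, water leaves rapidly, so no film should accumulate. There is about one impact per 100 square nanometres, so some craters will overlap, but these clusters leave little damage beneath them and only one pass is needed.

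What about sharpness? Water clusters generally focus less tightly than C60. Still, the corpus callosum is a few hundred micrometres thick and the cortex about a millimetre, so even a 20 µm spot resolves both. A pixel that size receives four million impacts, and one detected ion per hundred thousand impacts would give forty counts. That is workable for anatomical contrast.

Is cholesterol immobile in dried tissue? Not entirely, because it can migrate to the surface under vacuum at room temperature, especially in white matter. That could exaggerate contrast, but it would happen under either beam, and the myelin-rich corpus callosum should properly be brighter than cortex anyway. A qualitative atlas does not depend on the exact ratio.

Yes, I would expect cholesterol images at least as good as those from C60 at the scale your atlas needs, probably with a stronger intact-ion signal. I am reasonably confident of that, so request the water cluster beam and go ahead as planned.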